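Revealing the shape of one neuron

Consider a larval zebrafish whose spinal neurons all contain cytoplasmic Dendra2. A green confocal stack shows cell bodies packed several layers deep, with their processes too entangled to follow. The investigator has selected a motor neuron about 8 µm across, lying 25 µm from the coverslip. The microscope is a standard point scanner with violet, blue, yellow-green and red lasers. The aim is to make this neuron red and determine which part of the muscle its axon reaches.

Violet light at 405 nm converts Dendra2 throughout the illumination cone, so even low power marks cells above and below the target. Primed conversion is more selective. Blue light produces an intermediate lasting milliseconds, which red light then converts. The need for both probably explains why conversion concentrates at their common focus, and no beam-separating optics are required.

1. Select an objective of about NA 1.30. This choice is critical, because the converted zone is about 4 µm thick at best and roughly triples near NA 1.05.
2. Mount the target about 20 µm from the coverslip, and preferably within 50 µm, where the thickness roughly doubles.
3. Measure power at the sample. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, a ratio near 1:500. Near-infrared light may not give confinement without extra optics.
4. Use the fastest scan, about 2 µs per pixel, since slower scans broaden the zone.
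5. Focus on the middle of the soma and draw a 4–5 µm circle within its borders. Scan with both lasers on simultaneously for several seconds to a minute, checking red fluorescence with 559 nm excitation between bouts.
6. If the mark is faint, scan longer or repeat after half an hour. A weak red laser may need several minutes. Do not increase the blue, which bleaches Dendra2.
7. Collect a z-stack and confirm in side views that only the target is red. Use spare larvae to find the shortest exposure detectable on the final imaging setup.
8. Wait 2–4 hours for red protein to fill the neurites.

Selectivity suffers whenever the zone is thicker than the cell, and many other photoconvertible proteins respond poorly unless engineered for this process. The dimensions given derive from gels. Evidence in animals is limited to example neurons, without success rates or physiology, so verify cell health before functional work.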